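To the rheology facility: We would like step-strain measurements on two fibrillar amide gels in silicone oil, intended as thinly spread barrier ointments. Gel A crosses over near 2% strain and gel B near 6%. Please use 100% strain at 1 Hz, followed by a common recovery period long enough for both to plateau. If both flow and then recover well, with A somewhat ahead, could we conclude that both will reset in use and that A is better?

Reply: Comparisons like this often penalise the slower healer, but waiting for both plateaus avoids that. The difficulty lies in carrying a result from one level of damage to a much higher one. Recovery from slight injury and recovery from severe injury can rely on different processes, so neither the amount nor the ranking need carry over.

For your gels, 100% strain probably tests how well surviving fibres reconnect. Spreading an ointment goes far beyond that strain and may require broken fibres to rebuild. The requested run could overrate both products, and might lead you to discard the one that tolerates spreading better. The crossovers won't settle this, since they do not predict healing.

Your result would show only that A leads under the mild conditions. A fibrillar gel can have G″ above G′ at 100%, heal almost perfectly, and nevertheless retain little stiffness after several hundred percent. We suggest taking each gel from 100% to 700% in seven steps, each with 3 minutes of strain and 30 of recovery. We would then test fresh samples at 100%, at 700% and where recovery fell to about half, using matched timings and one probe strain linear for both. We will refer all values to the original G′ and verify low ones with roughened plates. Please make your choice mainly on the severe test.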